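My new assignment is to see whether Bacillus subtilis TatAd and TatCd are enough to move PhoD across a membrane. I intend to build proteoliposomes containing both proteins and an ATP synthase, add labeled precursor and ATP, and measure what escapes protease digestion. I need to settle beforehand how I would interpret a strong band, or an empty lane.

A protection signal depends on the whole vesicle, including its lipids and energy supply, so an empty lane cannot by itself condemn the proteins. E. coli TatABC rebuilt from octyl glucoside is essentially inactive until it receives the glycolipid MPIase, although no such need is established for Bacillus Tat.

I'll count protected PhoD at every relevant size, because transport can occur without signal cleavage. For controls I'll use a twin-lysine signal, a protonophore, Tat-free vesicles and digestion in detergent. A band clearly above these would mean that the pair transports PhoD in my vesicles.

If the lane is empty, I'll add ATP and read ACMA for the pH gradient and oxonol for the voltage. Weak responses would send me to repair energization and repeat the assay. If the responses are good and transport still fails, I'll try MPIase. For that I'll mix the vesicles 4:1 with MPIase/diacylglycerol liposomes to reach 5% of each relative to final phospholipid, freeze, thaw and sonicate three times, extrude at 0.4 µm, and assay beside a diacylglycerol-only fusion.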